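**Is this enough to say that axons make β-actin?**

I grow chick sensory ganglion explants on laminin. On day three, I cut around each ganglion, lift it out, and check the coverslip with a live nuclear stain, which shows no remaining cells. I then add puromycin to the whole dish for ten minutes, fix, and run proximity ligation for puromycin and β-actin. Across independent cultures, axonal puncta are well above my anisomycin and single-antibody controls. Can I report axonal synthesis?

Yes, you can. Bath labelling becomes ambiguous when axons are still attached to their cell bodies during the pulse. In that arrangement, signal originating on the somatic side can appear hundreds of micrometres away within about a quarter of an hour, so you would need to confine puromycin to axons and check for crossover in each direction.

You removed the ganglia before adding puromycin. There were no cell bodies left to make and export labelled protein, and anything they delivered earlier carries no puromycin. Adding label to the whole dish is therefore appropriate, and you do not need compartmented chambers.

Go ahead with the ordinary analysis. Count puncta per axonal area, using a tubulin mask, and compare with the anisomycin condition, taking each culture as a replicate. The inhibitor shows that the signal depends on translation, while your single-antibody controls address assay background.

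Report that isolated axons synthesise β-actin, and state the interval between cutting and labelling. Individual dots need not mark exact translation sites, since puromycylated chains are released from ribosomes.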